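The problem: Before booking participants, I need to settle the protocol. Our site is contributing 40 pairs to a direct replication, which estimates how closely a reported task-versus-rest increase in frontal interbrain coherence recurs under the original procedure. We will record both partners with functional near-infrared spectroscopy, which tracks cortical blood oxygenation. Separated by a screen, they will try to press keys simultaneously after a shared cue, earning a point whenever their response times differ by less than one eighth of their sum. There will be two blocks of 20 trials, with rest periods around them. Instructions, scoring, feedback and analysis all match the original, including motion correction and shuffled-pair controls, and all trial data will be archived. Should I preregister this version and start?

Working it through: The scoring rule is the first thing I would check, because its tolerance grows as people slow down. With responses near 250 milliseconds, partners must land within about 60 milliseconds of each other, whereas near one second they have 250 milliseconds. Pairs could therefore earn points by waiting or counting to a common beat. That would matter if you were treating points as a pure measure of cooperation. However, the original participants had the same opportunity, and tightening the rule would change the behaviour whose coherence you want to reproduce. Your archived trials will show any slowing anyway.

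Next, both partners see one cue and make almost the same movement, so their signals could become coherent without any interaction between them. Breathing and scalp blood flow could also align during the task. Shuffled pairs address the structure common to all sessions, although they cannot remove everything peculiar to a real pair. This limits what the increase means, but your question is how closely it recurs, and that remains answerable whatever produces it.

Could something that held originally fail at your site? Audible key presses or a different participant pool might shift the effect, but nothing you describe suggests a departure from the original conditions. Instructions, feedback, scoring and analysis all match, and ordinary differences between sites are part of what a replication samples. Any bias from comparing task and rest periods of different lengths would likewise be part of the original estimate.

That leaves precision. Forty pairs give roughly 80 percent power for a standardised within-pair effect of 0.45 in a single two-sided test. A smaller true effect could leave your site inconclusive alone, but you are contributing an estimate to a larger effort, so it would still be useful.

I am confident that the protocol suits its stated purpose, since its weaknesses concern interpretation and repairing them would make your estimate less comparable. Yes, preregister this version and start booking.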